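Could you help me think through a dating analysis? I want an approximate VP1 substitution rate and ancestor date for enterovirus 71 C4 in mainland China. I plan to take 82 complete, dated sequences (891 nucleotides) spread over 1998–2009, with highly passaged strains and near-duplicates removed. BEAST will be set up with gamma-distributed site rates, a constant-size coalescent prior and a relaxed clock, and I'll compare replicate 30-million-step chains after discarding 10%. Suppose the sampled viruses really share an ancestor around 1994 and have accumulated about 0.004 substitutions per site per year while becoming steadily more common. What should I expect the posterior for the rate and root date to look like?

I'd first check how much clock signal there is. At 0.004 substitutions per site per year, 891 nucleotides accumulate about 3.6 changes a year, or roughly 40 along a lineage across the sampling window. That is plenty to estimate a slope, with little saturation, and the root lies only four years before the earliest samples.

My main hesitation is the constant-size prior, since the virus was becoming more common. That prior expects relatively long waits between the deepest coalescences, so it could pull the root earlier and the rate slightly lower. To change the answer, though, it would have to add several years to the basal branches, implying ten or so extra substitutions on each that the sequences don't support. With dated tips so near the root, I'd expect a shift of months to perhaps a year. An exponential-growth or skyline run would show its size.

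So I expect a single-peaked rate posterior near 0.004 substitutions per site per year, with a 95% interval of roughly 0.003–0.005. The root should centre around 1993–1994, with a rough interval of 1990–1996 and a longer tail towards earlier dates. Your plan should recover both well enough for an approximate estimate.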